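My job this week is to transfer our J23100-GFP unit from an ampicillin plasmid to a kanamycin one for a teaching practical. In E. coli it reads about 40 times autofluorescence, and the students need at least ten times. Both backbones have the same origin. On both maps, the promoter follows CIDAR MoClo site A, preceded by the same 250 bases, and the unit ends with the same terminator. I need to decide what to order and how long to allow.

A short promoter can change strength when a move puts different DNA just upstream of its -35 box, because RNA polymerase contacts that region. Even a different four-base assembly scar can shift expression more than tenfold. That would call for preserving the junction or screening random spacers.

Here, both plasmids have site A and the same 250 bases ahead of it. The polymerase will meet the same local sequence, so that cause is absent. The origin is also unchanged, which makes similar copy number a reasonable expectation. This is ordinary subcloning, and I have no need for a spacer library.

1. I'll assemble the existing promoter, ribosome binding site, GFP and terminator parts into the kanamycin backbone with our usual Golden Gate reaction.
2. I'll transform the same E. coli strain, allow about an hour of recovery without antibiotic, and plate on kanamycin.
3. I'll pick three colonies, prepare their plasmids and sequence across the insert and both junctions.
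4. I'll grow the correct clones alongside the old construct and a nonfluorescent control, using the same medium and temperature and the appropriate antibiotic for each.
5. I'll measure them at a similar growth stage with identical cytometer settings, then divide each geometric mean by that of the control.
6. I'll freeze a verified clone that clears the class requirement and streak it out shortly before the practical.

I expect brightness near the present value. Even if the new marker or growth conditions halved expression, the reading would be 1 + (40 - 1)/2, or about 20 times autofluorescence, which is still ample. If a clone looks dim, I'll check its sequence and culture conditions first.

I only need to order routine assembly reagents, kanamycin plates and sequencing. About a week should cover the work, and preparations for the practical can go ahead.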